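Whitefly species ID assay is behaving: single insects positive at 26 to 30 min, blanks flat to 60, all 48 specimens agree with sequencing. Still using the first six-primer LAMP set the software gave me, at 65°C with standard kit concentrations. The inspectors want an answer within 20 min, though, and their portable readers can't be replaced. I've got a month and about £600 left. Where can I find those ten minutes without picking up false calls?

New primers are your best bet, since sets vary widely in speed.

1. Order four shortened FIP/BIP pairs for your current set (roughly £80), trimming both F1c and B1c from their 5′ ends to about 17, 15, 14 and 12 bases (Tm 57 down to 40°C, longer if AT-rich). Shorter stems are often faster or cleaner, but test each, including against related species, as trimming can remove discriminating bases.
2. Also order four desalted sets with both loop primers (roughly £200), targeting mitochondrial COI with species differences at the FIP and BIP ends.
3. While waiting, try 40 mM guanidine hydrochloride, which often saves several minutes, loop primers at 0.8 µM, and 63 to 67°C if the readers allow. Test separately, then combine winners.
4. Dilute an extract tenfold. If it runs faster, inhibitors are costing you time, so use less.
5. If the best set still lags, try a faster mix, such as OptiGene's, checking dye compatibility.

Aim for positives by 15 minutes. Reserve a week and £200 to run your 48 specimens, related species and 20 blanks on the inspectors' readers, requiring negatives to stay flat to 40.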